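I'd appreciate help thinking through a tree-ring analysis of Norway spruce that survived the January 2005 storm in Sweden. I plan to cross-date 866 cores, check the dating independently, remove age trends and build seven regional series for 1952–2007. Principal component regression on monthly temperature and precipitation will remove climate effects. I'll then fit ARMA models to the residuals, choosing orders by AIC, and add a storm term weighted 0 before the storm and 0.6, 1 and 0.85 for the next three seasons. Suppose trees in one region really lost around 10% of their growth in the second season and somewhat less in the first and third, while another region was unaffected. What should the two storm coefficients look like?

Intervention analysis was developed for regularly spaced, autocorrelated series with a known event date and a stable baseline. Cross-dated, detrended spruce chronologies with 53 pre-storm years largely meet those conditions.

The method also assumes a response shape. Ignoring autocorrelation, the coefficient is the weighted sum of the three annual changes divided by the sum of squared weights, 2.08. Losses of 6%, 10% and 8.5% return 10%; losses of 5%, 10% and 5% return about 8%; and losses of 9%, 10% and 9% return about 11%. Plausible mismatches therefore change little, and the weights cannot create an effect where none exists.

The baseline is less secure because the storm years end the record. A very flexible detrending curve, or an overfitted climate regression, could absorb part of the loss. With stiff age curves and few components, three years out of 56 should suffer only modest shrinkage, which fitting to pre-2005 data would check.

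The affected region should give a negative coefficient near −0.10 on an index with mean one, probably slightly smaller in magnitude, representing the second-season loss. The unaffected region should give a coefficient near zero, within a noise level of roughly a few hundredths.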